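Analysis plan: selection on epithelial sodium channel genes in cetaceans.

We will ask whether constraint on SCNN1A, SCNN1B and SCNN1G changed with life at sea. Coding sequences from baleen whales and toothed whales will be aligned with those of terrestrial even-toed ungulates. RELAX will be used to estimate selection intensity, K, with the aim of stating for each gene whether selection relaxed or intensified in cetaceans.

The customary first step is to label all cetaceans as test branches, and we will run that model, treating its direction as provisional. It estimates one K for both groups of whales. Such an estimate can show intensification when one constituent group is significantly relaxed, even among marine relatives. These genes may show no such conflict, but the combined fit cannot tell us that.

We therefore specify two subclades in advance, baleen whales and toothed whales. Each will be tested on the existing alignment against an identical set of terrestrial branches, with the other subclade excluded from the reference. The six resulting p-values will be adjusted by Holm's procedure. Each subclade estimate will then be compared with the cetacean estimate to identify significant shifts to the other side of 1.

Frameshifts and premature stops will be mapped and read alongside these results, and the subclade tests will proceed whether or not any are found.

Where both groups agree in direction, the cetacean result will be our summary. Where they shift significantly in opposite directions, we will present baleen and toothed whales separately and make no cetacean-wide claim for that gene.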